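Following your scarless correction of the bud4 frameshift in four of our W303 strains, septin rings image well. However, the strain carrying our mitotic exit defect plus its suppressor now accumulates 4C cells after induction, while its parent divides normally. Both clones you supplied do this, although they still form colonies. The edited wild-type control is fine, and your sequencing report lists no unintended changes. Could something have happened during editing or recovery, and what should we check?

The likeliest explanation is that the correction itself has weakened suppression. When mitotic exit signaling is weak in W303, a suppressor can restore timely division with truncated Bud4 yet fail to with the full-length protein. The reason is unknown, and it doesn't apply to every suppressor. Cells would fail to finish dividing and replicate again, giving 4C, while enough eventually divide to form colonies. Two matching clones and a healthy edited wild type fit this well.

Less likely, the suppressor or its induction was compromised during recovery, or the clones diploidized. Sequencing can miss both, and the clones could be siblings. Check these first by confirming the suppressor's presence and expression, and running uninduced parent and clones by flow. Diploids will already show 2C and 4C peaks with no 1C. Either fault would call for fresh isolates.

Next, compare the parent and both clones in a synchronized release with induction, sampling every 20 to 30 minutes for four hours and including the wild type, unsuppressed mutant and suppressor alone with each allele. Digest some fixed cells with Zymolyase: groups that fall apart indicate a separation defect, whereas those that stay joined indicate failed cytokinesis. If you can film septins with Myo1, score collars as split, cleared or persistent, and constriction separately. The collar may well clear and myosin constrict even in the corrected clones, which without a returning 1C peak would suggest a later defect in septation or separation.

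The decisive test is to put BUD4 on a centromeric plasmid into the unedited parent, alongside empty vector. If that reproduces the 4C accumulation, the effect comes from Bud4. If the result is ambiguous, restore the frameshift in a corrected clone, or backcross and see whether the defect follows BUD4. Don't substitute a deletion, which can clear septins by itself where the truncation doesn't.

Keep both versions, and combine movies, flow and growth only from strains with matching BUD4 alleles. If the dependence holds, it is worth reporting which steps are rescued with each allele.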